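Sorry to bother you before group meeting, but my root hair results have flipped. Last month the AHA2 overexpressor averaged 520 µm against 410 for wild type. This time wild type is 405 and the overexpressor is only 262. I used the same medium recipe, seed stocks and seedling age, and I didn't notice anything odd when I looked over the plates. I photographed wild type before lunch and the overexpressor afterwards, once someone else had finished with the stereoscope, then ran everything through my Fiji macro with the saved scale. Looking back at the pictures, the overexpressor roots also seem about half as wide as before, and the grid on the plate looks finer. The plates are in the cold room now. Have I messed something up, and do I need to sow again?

You almost certainly don't need to sow again. It looks as though the zoom was changed while someone else had the stereoscope, so your macro applied the old scale to pictures taken at lower magnification. Biology could shorten hairs or thin a root, but it can't make the plate grid finer. If the magnification was halved, your 262 µm becomes about 524 µm, very close to last month's result.

To confirm it, open one image from each session in Fiji and measure the same grid spacing in pixels. Divide the wild type spacing by the overexpressor spacing to get your correction factor, which I'd expect to be near 2. Use the measured value, and check several images from each session in case the zoom moved more than once. Compare the image dimensions too, since a changed camera resolution or binning setting can also throw off the scale.

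Then measure the real grid spacing on a plate, enter it under Analyze, Set Scale, and rerun the afternoon images. Make sure the macro doesn't overwrite this with its saved value and that Global is unticked. Trace ten or so hairs by hand as a check, because any size filters set in pixels may now miss the thinner or shorter ones.

If the hairs are too poorly resolved, rephotograph both genotypes today at one zoom setting. Cold slows growth but can affect newly forming hairs, so use the stretch of root that was already mature in your first pictures. You would only need fresh plates if the images are unusable and those hairs have collapsed or been flattened by condensation.

For group meeting, show the corrected numbers if you have time, or say that the two sets appear to differ in magnification and you're recalibrating. It's an easy thing to be caught by on a shared microscope, and photographing a stage micrometer or ruler each time you sit down will protect you from it.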